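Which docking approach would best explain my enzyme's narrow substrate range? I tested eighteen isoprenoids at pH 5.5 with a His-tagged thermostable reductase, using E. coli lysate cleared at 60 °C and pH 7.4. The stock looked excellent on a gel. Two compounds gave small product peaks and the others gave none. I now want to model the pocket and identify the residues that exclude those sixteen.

Best answer: Establish that those negatives are real before modelling them. Enzyme that survives neutral heating can largely precipitate at pH 5.5, so docking might explain exclusions that do not exist. Your stock gel cannot reveal this. The precedent is only one reductase, so incubate an aliquot under full assay conditions, spin it, and compare pellet and supernatant by SDS-PAGE. Meanwhile, purify unheated lysate on metal-affinity resin, elute at pH 7.4, and acidify only during reaction assembly. Confirm solubility and turnover of a known substrate, repeat the panel, and model those results.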